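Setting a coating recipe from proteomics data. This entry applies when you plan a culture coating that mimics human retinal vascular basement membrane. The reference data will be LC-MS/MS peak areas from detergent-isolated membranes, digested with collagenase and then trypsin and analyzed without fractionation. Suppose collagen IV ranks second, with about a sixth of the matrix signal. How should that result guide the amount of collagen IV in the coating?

1. Confirm that the collagenase supernatant was retained, because it carries released collagen IV.
2. Accept the high rank. Collagen IV remains a leading signal in whole digests of these membranes, so collagenase treatment is no reason to dismiss it as an artifact.
3. Do not copy one sixth into the recipe as a mass fraction. Tryptic searches miss most helix fragments, and the share may understate content.
4. Include collagen IV as a major ingredient, and measure its absolute amount against standards before fixing the proportions.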